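Dear Mira,

A plasmid carrying telomere repeats can yield no colonies in yeast short of the nuclear helicase Pif1, probably because the repeats hinder its upkeep. Geneticists score DNA repair against that control's colony count, so a poor yield flatters the mutant.

Microbiologists likewise express promoter strength relative to a standard, J23101. The regulator LuxR with its inducer can repress that standard, nobody knows how, and inflate the scores. In both cases the experimental condition has reached the denominator. Now to your plan.

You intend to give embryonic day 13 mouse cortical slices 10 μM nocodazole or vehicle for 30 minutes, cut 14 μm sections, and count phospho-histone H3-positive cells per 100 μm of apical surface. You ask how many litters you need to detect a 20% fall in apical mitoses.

You too divide by something exposed to the treatment, and if it grows, the ratio drops in every replicate. Your standard is the surface itself. Unlike those two, it can increase: without microtubules the wall thins and spreads, lengthening about 1.2–1.3-fold. That alone supplies your 20%, and more litters would only make a false conclusion more convincing.

Labs' results are mixed, so run a pilot first. Trace the apical curve between the same landmarks before and after treatment, and divide the drug's after/before ratio by the vehicle's. Multiply treated densities by that factor. Then choose your number of litters from the scatter in corrected densities, including the uncertainty in the factor.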